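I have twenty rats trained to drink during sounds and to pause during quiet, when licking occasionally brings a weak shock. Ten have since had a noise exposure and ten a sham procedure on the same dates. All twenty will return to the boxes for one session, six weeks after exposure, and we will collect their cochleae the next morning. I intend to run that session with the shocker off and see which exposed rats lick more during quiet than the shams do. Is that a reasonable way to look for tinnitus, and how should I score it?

Yes, go ahead as planned. Removing shock causes trouble when rats are judged against a baseline recorded under shock, or tested so often that their suppression wears away. Weeks of daily testing would therefore need the mild, capped training shocks to continue. You have a single session, and your reference is a sham group with the same delay and the same shock-free test. Any general loosening of suppression is already included in that reference.

1. Confirm from the last training sessions that both groups suppressed reliably and to a similar degree.
2. Turn the shock off for all twenty rats. Match their water access, and balance the groups across boxes and times of day.
3. Present the trial mix they know, such as about 200 sound trials across five bands and 50 silent trials, randomly ordered and eight seconds each. Keep rewards as trained, with none in silence.
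4. Remove lick-free stretches that begin on a sound trial, because a rat that has stopped working tells you nothing about what it hears.
5. For each rat and preceding band, divide silent licks by the number of retained silent trials.
6. Find the sham range for each band, and flag exposed rats above it. Shams may well lick more than they did in training, which does not invalidate this comparison.
7. Check that sound-trial licking is comparable between groups. Before collecting tissue, measure hearing thresholds to see whether flagged rats simply hear worse than the other exposed rats.

Report the outcome as tinnitus-like behavior at six weeks, since one session cannot establish persistence or verify the percept. The evidence for shock-free scoring is thin, and ten shams give only an approximate range. Plot every animal so that readers can see which calls are marginal.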